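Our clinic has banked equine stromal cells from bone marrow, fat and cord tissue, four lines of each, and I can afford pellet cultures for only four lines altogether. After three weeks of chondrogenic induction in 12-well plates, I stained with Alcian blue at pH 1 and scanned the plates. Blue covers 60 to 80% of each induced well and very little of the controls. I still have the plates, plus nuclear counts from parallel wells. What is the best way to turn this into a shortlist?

Alcian blue in an induced monolayer can lie inside cells or in the matrix they have deposited, and only the matrix counts towards cartilage. Lines with similar coverage can therefore make very different pellets. Dividing by your nuclear counts will not separate the two signals. Nor will subtracting controls, because cellular staining can itself appear with induction.

Have a colleague hide the labels, then take matched brightfield and phase-contrast pictures at 10× and 20×. For every field, ask whether the colour stops at the cell outlines or continues across the spaces between them. Record it as cellular, extracellular, both or absent. Piled cells look dark either way, so call a clump unresolved unless matrix shows at its rim.

Shortlist lines whose extracellular stain consistently exceeds that of their controls, whatever their tissue. Order them by the share of fields showing matrix, induced minus uninduced, and ignore differences smaller than the replicate variation.

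Location helps to expose false positives, but it has not been shown to rank lines from one tissue. Let safranin O and type II collagen in the day-28 pellets settle that.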